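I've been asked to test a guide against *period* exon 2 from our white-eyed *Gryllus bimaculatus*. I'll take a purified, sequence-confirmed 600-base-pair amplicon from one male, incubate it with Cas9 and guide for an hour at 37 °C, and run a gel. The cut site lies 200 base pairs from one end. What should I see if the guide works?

One animal from an established line is standing in for wild type, and such lines can hold genetic surprises that masquerade as results. Some *Bacillus* production strains carry old vector DNA, so they test positive for plasmids they never received.

This cricket strain can harbour a deletion covering exon 2. My male could be a carrier and still sequence cleanly, and as a founder he could leave knockout-like descendants among the controls.

To mislead me, though, the deleted chromosome would have to affect what I measure. My tube will contain only purified, confirmed product, which is the same substrate whether it came from one intact copy or two. I'll run the digest as usual beside uncut DNA, expecting bands at 400 and 200 base pairs, with any uncut remainder at 600.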